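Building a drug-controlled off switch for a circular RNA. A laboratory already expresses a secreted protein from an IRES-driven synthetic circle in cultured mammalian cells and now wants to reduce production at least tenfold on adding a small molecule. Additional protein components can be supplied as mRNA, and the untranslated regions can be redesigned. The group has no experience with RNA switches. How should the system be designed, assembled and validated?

I would compare two designs. The first uses a rapalog to recruit FRB-tagged CNOT7 or DCP1A to MCP-FKBP on MS2 hairpins after the stop codon. Although circles have no tail or cap, either protein fused directly to MCP can cut output about tenfold or more. Drug-induced recruitment may be weaker, so test direct fusions against Flag-MCP and a hairpin-free circle first, then split the better one. Supply the proteins as capped, tailed mRNA.

The second is a drug-stabilised endonuclease. Fuse Csy4 (Cas6f) to an E. coli DHFR destabilising domain, supply it as modified mRNA, and put its recognition hairpin in the circle. Trimethoprim then stabilises the enzyme, which cuts the circle.

- Build circles with the Csy4 hairpin between the IRES and coding sequence, after the stop codon, or both. The first position separates the IRES from its message but may reduce expression. Keep the circle unmodified to preserve IRES function.
- Test plain Csy4 first, with inactive H29A enzyme and a hairpin-free circle as controls. Proceed with designs giving well over tenfold repression.
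- Titrate the fusion mRNA across a hundredfold range, with and without 10 µM trimethoprim. Cutting without drug is the likeliest problem, so use less mRNA or a degron on each end.
- Replace the medium before each collection, at about 6, 12, 24 and 48 hours, since previously secreted protein masks shutoff. Confirm cleavage by northern blot or RT-qPCR across the hairpin, and check viability.

If both fall short, try an FRB-tagged SMG6 PIN nuclease in the rapalog design. Cleavage is irreversible, whereas CNOT7 and DCP1A may leave the circle intact. Effector mRNA lasts only a few days, so later switching requires redosing.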